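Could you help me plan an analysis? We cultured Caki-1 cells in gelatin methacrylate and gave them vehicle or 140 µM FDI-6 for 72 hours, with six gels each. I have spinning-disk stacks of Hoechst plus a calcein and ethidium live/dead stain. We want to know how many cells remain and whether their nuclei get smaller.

The standard pipeline equates one nucleus with one cell, but this much FDI-6 may leave around half your cells blank in Hoechst and unflagged by ethidium, so they would vanish from your results.

I would first define cells from calcein alone, then add the dead ones. Next, match DNA pieces to those bodies, keeping any that have none. For each gel, report how many cells remain and what proportions have fragmented or undetectable nuclei. Compare nuclear size only where there is signal, and state the undetectable proportion alongside that comparison.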